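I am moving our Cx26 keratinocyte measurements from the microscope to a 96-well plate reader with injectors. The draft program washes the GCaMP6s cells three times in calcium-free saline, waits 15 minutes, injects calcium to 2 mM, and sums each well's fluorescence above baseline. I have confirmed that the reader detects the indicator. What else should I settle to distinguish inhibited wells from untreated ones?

Change the wash to saline with a defined 60 µM calcium. Whatever instrument collects the light, the sum comes largely from a broad surge arriving minutes after the injection spike. Calcium-free washing favors open channels but risks losing that surge, which can disappear even at 20 µM. This limit has little testing behind it, so fill a pilot plate with several starting concentrations, each with and without inhibitor. View the full ten-minute curves, and pick the condition that retains both phases in untreated wells and distinguishes inhibited wells most clearly.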